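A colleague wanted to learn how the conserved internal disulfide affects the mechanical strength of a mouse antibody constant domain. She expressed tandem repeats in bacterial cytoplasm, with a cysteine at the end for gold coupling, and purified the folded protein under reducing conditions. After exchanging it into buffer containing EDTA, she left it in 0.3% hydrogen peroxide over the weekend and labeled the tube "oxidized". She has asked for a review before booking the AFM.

A long peroxide soak is the customary treatment, but it can leave internal pairs mostly reduced, so her label may be wrong. She should remove the copper-binding EDTA and incubate fresh, reductant-free protein overnight in 0.3% peroxide plus 1 mM CuCl₂, moving from 4 °C to room temperature if necessary. Before gel filtration, 30–60 minutes on ice in 20 mM TCEP will recover the coupling thiol and leave well-buried bonds closed. Because experience is limited to titin, she should verify the mass and confirm that steps shorten relative to an untreated sample.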